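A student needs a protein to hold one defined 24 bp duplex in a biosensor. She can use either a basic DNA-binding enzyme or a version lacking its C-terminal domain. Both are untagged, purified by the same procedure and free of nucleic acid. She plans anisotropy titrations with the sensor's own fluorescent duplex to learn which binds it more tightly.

**1. When can comparing a protein with its truncation mislead?**

It can mislead when a shared tag is assumed to cancel, or one probe is taken to represent all DNA. In one enzyme, an N-terminal tag impairs only the truncation's binding, while the untagged truncation lags only on longer duplexes. General claims about a domain therefore call for untagged proteins, several lengths and, in cells, fusions at either end.

**2. Does she need those extra comparisons?**

No. Her proteins have no tags, and her question concerns only the duplex she is measuring. Affinity for longer DNA would not change her choice.

**3. How should she proceed?**

She should titrate each protein into 1 nM duplex in the sensor buffer, allow equilibration and fit replicate curves. She then calculates Kd(truncation)/Kd(full-length). A ratio clearly above one favours full-length protein, and one clearly below favours the truncation. She should run her single probe as planned and take the tighter binder, or the easier protein to make if they tie.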